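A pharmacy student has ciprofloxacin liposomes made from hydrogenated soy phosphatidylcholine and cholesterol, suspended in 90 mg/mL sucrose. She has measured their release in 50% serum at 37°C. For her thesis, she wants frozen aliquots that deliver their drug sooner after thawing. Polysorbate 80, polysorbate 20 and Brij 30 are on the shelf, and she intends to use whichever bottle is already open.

**Does the bottle matter?**
Yes. Polysorbate 80 clumps the lipid during freeze-thaw despite sucrose. She should choose polysorbate 20 or Brij 30 and, since evidence is limited, test-freeze it.

**Will either make the whole dose release faster?**
No. Both chiefly increase the drug already free at thawing. The rest crystallizes inside and leaves about half as fast as before freezing.

**How can she distinguish these effects?**
She should measure percent free drug at zero and thirty minutes, report R0 as burst, and compare 100 × (R30 − R0)/(100 − R0) between thawed and unfrozen samples.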